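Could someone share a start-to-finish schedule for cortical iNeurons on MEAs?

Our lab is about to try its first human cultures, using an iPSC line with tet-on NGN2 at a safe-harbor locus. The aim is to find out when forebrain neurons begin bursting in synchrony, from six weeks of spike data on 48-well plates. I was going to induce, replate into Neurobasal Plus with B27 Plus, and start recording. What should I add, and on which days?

The biggest change to make is to keep Plus away from the cells for their first week on the array. Going straight into it steers young NGN2 neurons toward a posterior fate, even if you pattern them properly. You get much more HOXA1 and less mRNA for cortical TBR1, yet the wells go on spiking, so nothing looks amiss. A week's wait mostly eliminates that drift, and the cultures still become active.

Your outline also needs patterning. NGN2 alone gives neurons that express BRN2 and CUX1/2 but have little FOXG1 or TBR1, and choosing the right medium won't fix that.

Here is the calendar, with replating as day 0.

- On day −8, begin six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Buy IWP2 even if you have XAV939 in the freezer, because XAV939 lets some neural crest through.
- On day −2, finish patterning and start 2 µg/mL doxycycline.
- On day 0, spot 30,000 cells in each PEI-coated well. Use regular Neurobasal and retinoid-free B27, supplemented with 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Seed a few imaging wells too.
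- On day 2, swap 70% of the medium for fresh, with those same three additives.
- On day 5, apply 1 µg/mL mitomycin C for an hour. Take it all off and refeed with your regular retinoid-free medium, now with 100 nM RO4929097.
- On day 7, start Neurobasal Plus/B27 Plus.
- On day 14, stain the imaging wells. Expect FOXG1 in about 80% of neurons and TBR1 in about as many.

Don't try to save a bottle by pairing the Plus base with retinoid-free supplement in week one. Suspected retinoids in B27 Plus might be to blame, but so might something else in either product. Order the regular base and the retinoid-free B27 before you thaw the line.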